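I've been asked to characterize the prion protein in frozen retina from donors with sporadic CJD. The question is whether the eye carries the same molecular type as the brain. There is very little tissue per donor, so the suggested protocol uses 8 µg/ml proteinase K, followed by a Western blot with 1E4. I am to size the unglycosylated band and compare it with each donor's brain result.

First I need to raise the proteinase K (PK) above 25 µg/ml, even if it costs signal. In autopsy brain, 1E4 shows type 1 PrP^Sc at about 19 kDa after 5–10 µg/ml, and mostly PK-sensitive PrP^Sc can look the same. Too little digestion makes the apparent fragment smaller. That is established for brain in type 1 sporadic CJD and a PK-sensitive inherited CJD. I don't know whether retina behaves that way, but if it does, I could report a difference between eye and brain that my own protocol created. I won't assign types at 8 µg/ml.

Before homogenizing, I'll reserve a little frozen tissue for sections. Then I'll digest retina and matched brain with 50 µg/ml PK at 37 °C for an hour. Each run gets known type 1 brain, known type 2 brain and non-CJD brain, plus non-CJD retina if the bank has any. I'll make two blots, one for 1E4 and one for 3F4.

Controls get read first, with loading and exposure matched. I need 21 kDa from type 1, 19 kDa from type 2 and empty negative lanes. Anything else means troubleshooting before I interpret a donor.

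Next I'll find the dominant unglycosylated band in each retina. A band at 21 kDa is a type 1 pattern, and a strong one at 19 kDa supports type 2.

Some lanes may be empty. The stronger digest removes PK-sensitive PrP^Sc, so I can't call those retinas free of prions. I'll try thermolysin histoblotting on the reserved sections (150 µg/ml, 70 °C, one hour), using 3F4 beside non-CJD tissue. A positive result would show abnormal protein but supply no type.

I'll spend the scarce tissue on the 50 µg/ml digest and compare eye with brain only where both give a readable band.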